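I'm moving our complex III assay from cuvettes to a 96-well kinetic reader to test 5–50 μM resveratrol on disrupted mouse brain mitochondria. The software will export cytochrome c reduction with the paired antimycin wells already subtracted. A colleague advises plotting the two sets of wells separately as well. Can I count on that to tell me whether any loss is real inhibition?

You can count on it to show which rate moved, but that will not always settle inhibition. Expect 50 μM resveratrol to lower the subtracted value, apparently through faster antimycin wells with no drop in the total. That pattern fits either a false loss or real inhibition masked by a side reaction.

Export the unsubtracted slopes, and plot total, insensitive and difference at every dose in the same absolute units. If the total falls over an unchanged background, report support for inhibition. If the background rises as the difference shrinks, report that, and get independent evidence before claiming inhibition.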